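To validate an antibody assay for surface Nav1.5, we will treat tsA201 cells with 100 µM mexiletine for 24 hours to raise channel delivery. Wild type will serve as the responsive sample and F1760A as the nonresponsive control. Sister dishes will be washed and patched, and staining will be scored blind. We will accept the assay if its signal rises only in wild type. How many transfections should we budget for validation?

Before counting transfections, ask why the control is expected to stay flat. Its resistance was established for one drug action and is being assumed for a second. That assumption can fail, probably because a drug holds on to different residues as its target changes shape, and replication only makes the resulting error more convincing.

F1760A resists acute block, but its current still increases after a day of mexiletine. If that increase reflects extra surface channels, an accurate antibody assay would report it, and your acceptance rule would reject the assay for being right.

Use Y1767A as the candidate nonresponsive control, since it shows essentially no current enhancement. Run a small pilot with wild type and Y1767A, splitting each transfection between drug and vehicle. Confirm in the sister dishes that only wild-type current rises. The mutant's staining should stay flat too, but that needs checking, because current is not a direct count of surface protein. Then use the pilot variance to budget enough transfections to detect the construct-by-treatment interaction, with cells nested within transfections.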